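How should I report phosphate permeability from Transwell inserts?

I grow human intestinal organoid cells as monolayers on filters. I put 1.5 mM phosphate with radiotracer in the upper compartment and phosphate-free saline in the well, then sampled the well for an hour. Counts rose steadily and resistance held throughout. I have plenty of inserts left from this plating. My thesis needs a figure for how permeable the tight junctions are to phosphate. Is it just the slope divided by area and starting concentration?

That calculation gives apparent total permeability, which includes phosphate carried through the cells. NaPi-IIb is saturated at 1.5 mM, but a saturated carrier is working at full speed, and even a small amount can outpace diffusion.

Use your spare inserts to run the experiment backward. Put 1.5 mM labeled phosphate in the well and phosphate-free saline on top. Calculate each flux as amount transferred per area per time, allowing for the different compartment volumes. Passive fluxes should match at zero voltage, so check that the potential across your unclamped monolayers is negligible, or clamp the filters in a chamber.

If the directions agree within a narrow confidence interval, your calculation stands. If the downward flux is larger, the difference estimates active transport, and passive permeability is approximately the upward flux divided by donor concentration. Your original figure would be too high by the ratio of the two fluxes, which is more than twofold if carriers dominate.

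Even the corrected value will run high if the cells secrete phosphate or the monolayer leaks at its rim.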